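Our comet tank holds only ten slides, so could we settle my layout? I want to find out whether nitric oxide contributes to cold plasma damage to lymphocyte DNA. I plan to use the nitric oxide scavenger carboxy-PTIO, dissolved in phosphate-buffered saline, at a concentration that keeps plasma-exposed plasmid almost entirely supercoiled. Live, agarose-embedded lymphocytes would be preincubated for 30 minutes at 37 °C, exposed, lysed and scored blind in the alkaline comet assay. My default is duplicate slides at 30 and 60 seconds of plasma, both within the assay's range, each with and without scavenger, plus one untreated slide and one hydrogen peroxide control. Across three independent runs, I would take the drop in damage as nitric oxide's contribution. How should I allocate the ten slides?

Reading the drop as nitric oxide's contribution requires that damage be measured reliably and that carboxy-PTIO protect only by removing nitric oxide. In-range exposures, blind scoring and independent runs support the first condition. The second rests on the reagent's label.

The plasmid result puts that label in doubt. Plasma generates hydroxyl radicals and other oxidants that nick DNA, whereas nitric oxide itself does not readily break the backbone. Removing it alone should therefore leave substantial nicking, unless derivatives such as peroxynitrite dominate. Almost complete protection suggests that, at this concentration, carboxy-PTIO intercepts other species too, as a redox-active organic radical well could. The default layout might then show a large, reproducible drop even if nitric oxide contributed nothing.

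Separating these explanations takes a similar molecule with little nitric oxide trapping activity. Carboxy-PTI, the reaction product, retains most of the structure and should share much of the general radical scavenging, although the match is imperfect. That comparison is worth more than a second exposure time, and keeping 60 seconds should give the larger signal. Each compound also needs an unexposed slide, since damage during preincubation would distort the comparison.

Similar protection by both compounds would leave nitric oxide's role unsupported. Consistently greater protection by carboxy-PTIO would support involvement, though it would not measure a fractional contribution, partly because the trapping reaction generates nitrogen dioxide.

In each of the three runs, use six slides at 60 seconds: two with buffer, two with carboxy-PTIO and two with equimolar carboxy-PTI, all preincubated identically. Give the remaining four to untreated cells, carboxy-PTIO alone, carboxy-PTI alone and hydrogen peroxide.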